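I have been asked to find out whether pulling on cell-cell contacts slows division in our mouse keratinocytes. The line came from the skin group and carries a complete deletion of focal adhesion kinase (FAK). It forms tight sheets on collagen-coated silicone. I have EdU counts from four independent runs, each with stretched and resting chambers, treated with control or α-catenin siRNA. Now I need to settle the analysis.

The natural first move is to divide each stretched EdU fraction by its resting partner. That can mislead when stretch also activates FAK at matrix adhesions, because its growth signal can hide junctional inhibition. These cells have no FAK, though, so an inhibitor would have nothing to block. I will use the ordinary ratios, comparing their logs between siRNAs across runs. A drop that disappears with α-catenin knockdown would support a junctional brake. Findings differ among labs, so I will check which way our cells respond.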